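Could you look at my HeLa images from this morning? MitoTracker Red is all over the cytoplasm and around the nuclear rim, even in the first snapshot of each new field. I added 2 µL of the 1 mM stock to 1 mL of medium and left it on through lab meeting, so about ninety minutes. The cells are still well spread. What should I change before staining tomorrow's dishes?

Going by your description, you overloaded the cells. That dilution gives 2 µM, about twenty times what HeLa need, and ninety minutes adds to it. Excess dye labels the ER and other membranes, which explains the nuclear rim. Seeing it in the first snapshot argues against light damage.

Tomorrow, stain fresh dishes at 100 nM for 15 to 20 minutes at 37 °C. Dilute 1 µL of stock into 9 µL of DMSO, then add 1 µL of that per mL of warm medium, mixing before it touches the cells. Wash twice and image in warm, dye-free medium. If you have spare dishes, try 25 and 50 nM too, and keep the lowest concentration that gives crisp tubules against dark cytoplasm. Reset the exposure, since today's settings won't carry over.

If it's still diffuse, try a fresh aliquot, as the stock deteriorates with moisture and repeated thawing. Should that fail, check a separate dish with 20 nM TMRM for 30 minutes. Bright tubules point back to the MitoTracker staining, while weak signal suggests poorly polarised mitochondria and a culture worth replacing.

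I wouldn't try to rescue today's dishes, because much of the dye binds covalently and won't wash out.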